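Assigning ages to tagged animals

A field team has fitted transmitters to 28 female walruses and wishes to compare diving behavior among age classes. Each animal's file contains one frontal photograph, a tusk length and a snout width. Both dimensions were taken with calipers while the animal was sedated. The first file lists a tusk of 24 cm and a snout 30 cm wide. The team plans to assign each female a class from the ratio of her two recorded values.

Go ahead with the recorded values. Ages tend to come out too young when lengths are read from a lone photograph, because an unnoticed tilt shortens the tusk's image. These lengths came from calipers on the animal, so camera angle cannot have affected them, and additional frames would add nothing.

Divide tusk length by snout width. The first female gives 24/30 = 0.80, within the 6–9-year class, which runs from 0.65 to just under 0.94. Treat the others likewise, remembering that natural variation makes neighboring classes overlap.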